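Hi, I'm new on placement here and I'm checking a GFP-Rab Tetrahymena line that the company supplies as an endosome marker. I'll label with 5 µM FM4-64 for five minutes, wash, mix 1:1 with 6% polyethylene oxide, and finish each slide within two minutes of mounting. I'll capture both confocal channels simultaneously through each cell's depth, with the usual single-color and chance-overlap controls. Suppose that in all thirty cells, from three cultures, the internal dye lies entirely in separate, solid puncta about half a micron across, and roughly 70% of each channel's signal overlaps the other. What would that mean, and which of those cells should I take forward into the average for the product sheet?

FM4-64 marks endocytosis only while the plasma membrane keeps it out of the cytoplasm. In an injured cell it enters and stains internal membranes generally, which could create overlap with almost any marker. Such a cell would show diffuse or continuous internal staining. All thirty instead contain only separate puncta, so there is no sign of leakage to justify an exclusion.

The dye can also be swallowed, because Tetrahymena feeds through its oral apparatus. Food vacuoles, however, are several microns across, and their labelled membranes would appear as rings in confocal sections. Solid half-micron spots fit small endocytic compartments whose lumens are unresolved. The same observation argues against gross swelling of endosomes by the tagged Rab.

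Polyethylene oxide is there to slow swimming, but a viscous mount under a coverslip can also compress cells or accompany drying and oxygen depletion. At a final 3% for under two minutes, there is little opportunity for this, and the dye pattern again shows no damage. Trafficking continues during imaging, so the result describes a five-minute pulse with a short chase. Residual movement affects both channels together because they are recorded simultaneously.

Simultaneous capture does allow one fluorophore to contribute to the other's channel, and crowded puncta can coincide accidentally. The single-color and chance-overlap controls already address both. Complete overlap is not expected, since some dye will be in compartments before or after the Rab-positive stage, and some Rab will be cytosolic or on endosomes that the pulse did not reach.

With those controls passing, the result shows with good confidence that the GFP-Rab marks endosomes reached by a short FM4-64 pulse. All thirty cells belong in the average. Average within each culture, then report the mean and spread of the three cultures, giving the roughly 70% overlap in each direction alongside the labelling conditions.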